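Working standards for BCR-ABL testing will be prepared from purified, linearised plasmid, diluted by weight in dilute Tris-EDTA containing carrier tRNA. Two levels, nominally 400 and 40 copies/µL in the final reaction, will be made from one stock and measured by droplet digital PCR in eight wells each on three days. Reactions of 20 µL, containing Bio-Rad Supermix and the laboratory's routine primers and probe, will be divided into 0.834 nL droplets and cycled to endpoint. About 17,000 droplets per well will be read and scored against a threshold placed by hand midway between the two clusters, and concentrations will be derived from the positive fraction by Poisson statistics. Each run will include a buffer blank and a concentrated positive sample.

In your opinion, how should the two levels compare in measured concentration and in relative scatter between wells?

I'll start with what droplet counting needs from its material. It works best on clean, freely dissolved DNA whose copies partition independently and amplify from a single molecule. Does this plasmid qualify? Supercoiled circles can amplify late, and long genomic DNA can be viscous or carry linked copies, but purified, linearised plasmid avoids both problems. Very dilute DNA can stick to tubes, which would particularly deplete the lower level, but the carrier tRNA should make that loss small.

At 0.834 nL, I get mean occupancies of 0.334 and 0.0334 copies per droplet. That means about 28% and 3.3% positive, or roughly 4,800 and 560 of 17,000 droplets. Both are far from saturation, and the Poisson correction handles multiple occupancy.

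My remaining concern is the hand-placed threshold, because droplets of intermediate fluorescence could fall on either side. To shift the result by 5%, I'd have to reclassify about 200 droplets per well at the higher level, or 28 at the lower. With clean template cycled to endpoint, I'd expect few droplets near the midpoint, and reasonable placements should move the result by roughly a percent or less. Late-amplifying droplets also scale approximately with the number of positives, so their effect largely cancels in the ratio. The blank would reveal a background large enough to inflate the lower level.

I therefore expect a tenfold difference, close to 400 and 40 copies/µL, with any error in the stock's assigned value shared by both. Counting statistics alone give a between-well coefficient of variation of about 1.4% at the higher level and 4.2% at the lower, so the lower should show about three times the relative scatter. Pipetting and droplet volume variation will add a little, giving roughly 2 to 3% and 4 to 5% in practice and narrowing that gap somewhat.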